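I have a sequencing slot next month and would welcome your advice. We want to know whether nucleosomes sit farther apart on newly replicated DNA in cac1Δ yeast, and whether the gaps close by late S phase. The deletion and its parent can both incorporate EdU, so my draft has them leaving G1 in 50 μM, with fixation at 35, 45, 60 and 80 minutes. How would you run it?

Gaps that persist under your draft could be misread as failed maturation when the mutant is really struggling with EdU. A dose harmless to the parent can switch on the checkpoint and seriously impair replication in cac1Δ, which your 80-minute sample won't remedy. This rests on qualitative evidence, which an EdU-free control lets you check.

I would label both strains by mass:

1. Grow them in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until fully heavy.
2. Arrest, change to light medium, and release without EdU.
3. Fix, digest with MNase and run the purified DNA on CsCl gradients.
4. Compare spacing in new heavy-light DNA against unreplicated heavy-heavy DNA.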